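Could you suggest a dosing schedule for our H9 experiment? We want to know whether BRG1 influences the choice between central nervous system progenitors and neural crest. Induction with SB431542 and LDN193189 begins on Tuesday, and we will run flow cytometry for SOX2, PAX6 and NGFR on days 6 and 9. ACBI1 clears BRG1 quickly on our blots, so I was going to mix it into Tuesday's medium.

Endpoint crest counts depend on whether BRG1 was depleted before induction began. Tuesday dosing can therefore look like vehicle, however convincing your blots are. Add 0.5 µM ACBI1 or matched DMSO on Monday, 24 hours ahead. On Tuesday, verify that BRG1 is gone and OCT4 and NANOG remain, then induce and redose daily through day 9. Compare that arm with starts on days 0, 1, 2 and 3, all continued to harvest. Separately, wash Monday-treated wells on each of those days and confirm BRG1 returns. Together, these series locate the window in your line.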